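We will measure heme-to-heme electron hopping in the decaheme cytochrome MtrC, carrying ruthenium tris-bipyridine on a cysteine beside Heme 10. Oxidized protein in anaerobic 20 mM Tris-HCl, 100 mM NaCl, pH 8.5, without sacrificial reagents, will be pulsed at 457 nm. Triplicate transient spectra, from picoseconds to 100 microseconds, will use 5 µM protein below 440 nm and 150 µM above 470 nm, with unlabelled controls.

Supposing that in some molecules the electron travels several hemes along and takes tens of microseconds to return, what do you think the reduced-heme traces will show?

Picture one molecule after the flash. Excited ruthenium passes an electron to Heme 10, leaving Ru(III) and one ferrous heme. The electron can return promptly or hop further along. With no sacrificial donor, Ru(III) remains available to take it back. The hemes have very similar spectra, so hopping largely preserves the reduced-heme signal, and recombination removes it.

We should ask whether the thirtyfold concentration difference between our spectral windows matters. Could electrons pass between proteins at 150 µM? To compete with a return time of about 30 microseconds, we would need a rate constant of roughly 2 × 10⁸ per molar per second, even if every protein were a suitable partner. That is very fast for two large, like-charged proteins that must meet with their redox sites aligned. Direct recombination between proteins is slower still, since only a small fraction carry Ru(III). We therefore expect little effect, and the 5 µM trace provides a check.

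The hemes also absorb at 457 nm, so we will excite them directly. Those excited states and the associated heating of the heme relax mostly within picoseconds to tens of picoseconds, and our unlabelled controls measure them. They cannot account for a microsecond ferrous-heme spectrum.

We should see reduced heme appear as a Soret increase near 420 nm, a bleach near 410 nm and an alpha band near 552 nm. Its decay should have several phases, with faster recombination from hemes near the label followed by a smaller tail lasting tens of microseconds, approaching baseline around or somewhat after 100 microseconds. After scaling, both spectral windows should show essentially the same kinetics, and unlabelled protein should lack the tail. Its amplitude reflects the fraction of electrons that travelled away, while individual hopping rates will come from kinetic modelling.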